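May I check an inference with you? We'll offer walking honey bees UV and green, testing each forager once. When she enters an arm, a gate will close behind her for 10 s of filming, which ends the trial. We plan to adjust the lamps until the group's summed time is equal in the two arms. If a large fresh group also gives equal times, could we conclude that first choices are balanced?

Familiarity with the colours would be many people's concern, but each bee is tested only once.

You are inferring one component from a total, which is risky when another can vary and mask it. In human sequence learning, for instance, averaging over a block probably obscures the initial slowing, because people adapt as it proceeds. With bees free to leave, UV holds them longer, which probably explains why time matching dims it until only around a third pick it first.

That trade requires unequal stays, and your gate gives every entrant exactly one stay of 10 s. Each arm's time is simply its first entries multiplied by ten. So yes, first choices are balanced, within sampling error, and you can use the time match as planned.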